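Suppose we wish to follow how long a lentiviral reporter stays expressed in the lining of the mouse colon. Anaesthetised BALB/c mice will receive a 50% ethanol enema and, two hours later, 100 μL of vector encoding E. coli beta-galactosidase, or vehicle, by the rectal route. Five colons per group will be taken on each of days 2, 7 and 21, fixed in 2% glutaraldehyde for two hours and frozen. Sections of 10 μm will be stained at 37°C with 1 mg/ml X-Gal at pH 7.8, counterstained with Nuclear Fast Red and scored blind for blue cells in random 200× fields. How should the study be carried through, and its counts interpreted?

Blue precipitate marks any enzyme that cleaves X-Gal, so the colon's own beta-galactosidase needs consideration. The mammalian lysosomal enzyme works best near pH 4 and has little activity at pH 7.8, where the E. coli enzyme remains active. To mislead, it would have to stain cells at a frequency approaching that of transduction. This is unlikely in well-buffered stain, and the ethanol-treated vehicle colons will measure any remainder at each time point.

Gut bacteria can also cleave X-Gal, but they give luminal or surface specks that are readily distinguished from blue cytoplasm in a nucleated cell. Enzyme carried in the vector preparation could contribute a little on day 2, but degradation and epithelial shedding make it an implausible source on days 7 and 21.

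The study can proceed as planned. Colons should be flushed, fixed, washed and sectioned consistently across the distal region reached by the enema. Vector and vehicle sections should be stained together for the same time, with the usual magnesium, ferricyanide and ferrocyanide. Blue epithelial and lamina propria cells should be recorded separately, relative to crypt number or mucosal area, and summarised per mouse.

Counts above the matched vehicle level can be read as reporter-expressing cells. Because the epithelium renews in roughly three to five days, a decline after day 2 would be expected from shedding and need not indicate silencing. Blue epithelial ribbons or whole crypts on day 21 would support transduction of long-lived progenitors, while blue cells beneath the epithelium would indicate persistence in stromal or immune cells.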